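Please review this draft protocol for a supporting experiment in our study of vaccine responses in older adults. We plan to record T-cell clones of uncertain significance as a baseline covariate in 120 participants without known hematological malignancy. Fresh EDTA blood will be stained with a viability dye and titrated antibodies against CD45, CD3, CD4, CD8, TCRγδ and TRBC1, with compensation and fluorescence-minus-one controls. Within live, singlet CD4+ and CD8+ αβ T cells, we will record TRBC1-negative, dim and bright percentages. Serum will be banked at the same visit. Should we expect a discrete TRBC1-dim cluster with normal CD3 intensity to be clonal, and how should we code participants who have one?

I associate a dim TRBC1 cluster with clonality because of diagnostic work, where lymphoma is already suspected and the population has usually been isolated by an abnormal phenotype. Here I would have unselected older adults and only broad CD4 and CD8 gates. Small clones are common at that age, so some dim clusters probably will be clonal, but I need to consider what else could produce one.

Dead cells, doublets and γδ cells are gated out, and titration and the controls largely cover poor staining and spillover. Normal CD3 argues against simply having less receptor on the surface. That suggests the antibody is binding each receptor less well, through altered epitope access or weak cross-reaction with TRBC2. I recall that some dim populations prove to be TRBC2-positive, though I am unsure how often. A clone could behave that way, but so might unrelated cells sharing a receptor feature, such as a V segment. This panel cannot separate those possibilities, and banked serum will not provide cells to settle it later.

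I also doubt the participants who would be coded negative. TRBC1 reveals restriction when a clone dominates the gate. If CD8 cells are normally 40% positive, a TRBC2 clone making up a tenth of them only lowers that to 36%. The protocol would therefore miss many ordinary clones while counting those with unusual staining, which makes a poor covariate.

I would not take dimness alone as evidence enough of a clone, and would code these participants as “TRBC1-dim, clonality unresolved.” Because misclassification is likely as drafted, I would amend the panel before enrollment, adding TRBC2 and subset markers such as CD5, CD7 and CD57, and call clones from constant-chain restriction within a phenotypically distinct population. I would also cryopreserve cells, so that clusters defined only by dimness can be sorted and TCR-sequenced before being counted as clonal.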